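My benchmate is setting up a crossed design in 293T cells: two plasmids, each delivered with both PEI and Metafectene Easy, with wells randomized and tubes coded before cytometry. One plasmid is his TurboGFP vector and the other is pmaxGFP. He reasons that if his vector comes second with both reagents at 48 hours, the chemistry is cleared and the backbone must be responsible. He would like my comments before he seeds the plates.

The design separates reagent from plasmid, but backbone and reporter still change together in every well. In transiently transfected 293T cells, the kit GFP gives higher intensity and more positives than TurboGFP with either of these reagents. Coming second twice is therefore just what an equally good backbone would do. Randomizing and coding cannot remove a difference built into the constructs.

He should make a version of the kit backbone containing exactly his TurboGFP insert, then cross the two TurboGFP plasmids with the two reagents. Original pmaxGFP and a nonfluorescent plasmid belong under each reagent as controls. After gating intact cells and setting the boundary on the nonfluorescent wells, he should tabulate the positive fraction and its mean intensity.

That layout gives him two useful contrasts. Original pmaxGFP against its TurboGFP derivative shows what the protein contributes, while the derivative against his vector shows what the backbone contributes. My recommendation is to postpone seeding until the derivative is ready and draw his verdict from the second contrast, within each reagent.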